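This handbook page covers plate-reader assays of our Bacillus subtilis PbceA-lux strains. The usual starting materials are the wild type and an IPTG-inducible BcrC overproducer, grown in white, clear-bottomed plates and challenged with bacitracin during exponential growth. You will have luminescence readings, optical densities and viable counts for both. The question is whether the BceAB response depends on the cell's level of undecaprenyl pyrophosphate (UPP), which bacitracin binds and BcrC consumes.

Light output reflects both sensing and general cell physiology, so excess BcrC can halve it nonspecifically despite normal viability.

1. Include a bcrC deletion, because accumulating UPP may give clearer evidence.
2. Run full subinhibitory dose series, because target abundance should shift the half-maximal dose (EC50).
3. Scale each curve to 0–100 and fit y = 100/(1 + (EC50/dose)^h), with slope h, to separate sensitivity from brightness.
4. Repeat with mersacidin, which binds lipid II, because only a bacitracin-specific shift supports UPP dependence.
5. Check that complementation reverses the shift, since results elsewhere are mixed.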